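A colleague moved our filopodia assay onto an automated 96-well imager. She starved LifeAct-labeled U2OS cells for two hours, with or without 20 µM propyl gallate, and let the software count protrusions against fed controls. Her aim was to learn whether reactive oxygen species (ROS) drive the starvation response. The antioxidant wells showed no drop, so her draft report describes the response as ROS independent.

That report could dismiss the very signal responsible. Propyl gallate enhances starvation-induced filopodia in U2OS cells, probably by mimicking superoxide dismutase. It would turn extracellular superoxide, which crosses membranes poorly, into H₂O₂, which enters and signals. Automated counting does nothing to change this chemistry.

The next plate should center on starved wells with and without 60 µg/mL catalase, which destroys H₂O₂. Include heat-inactivated enzyme as a control. Give some fed wells 0.2 mM H₂O₂ for two hours. Then test propyl gallate in fed wells, starved wells and starved wells containing catalase, with equal ethanol throughout.

Export number and length separately. From each independent plate's mean counts, calculate the fraction inhibited as (starved − starved with catalase) / (starved − fed).

If catalase suppresses induction and peroxide reproduces it, she can report support for extracellular H₂O₂ as the mediator. A propyl gallate increase that disappears with catalase strengthens the case. Evidence for the enhancement is limited, so she should establish its size on her own plates.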